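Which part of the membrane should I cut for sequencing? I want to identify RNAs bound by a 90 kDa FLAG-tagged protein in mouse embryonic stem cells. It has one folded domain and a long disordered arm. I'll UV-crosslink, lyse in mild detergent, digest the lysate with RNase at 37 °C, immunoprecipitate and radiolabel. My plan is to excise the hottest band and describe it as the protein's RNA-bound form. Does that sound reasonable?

A long disordered arm in warm lysate is an easy target for proteases. Fragments generated after lysis can carry most of the label, so your hottest band might be a form that never existed in the cells. I'd run a pilot first.

1. Include untagged and no-UV samples, and save inputs.
2. Image the entire radioactive membrane, then probe it for FLAG. Treat each FLAG species as its own question. Label counts if it lies at or just above that species and is absent from both controls. If it's on the main band, read it as usual. Look higher too, as a minor, slower form can hold the signal, although support for that goes no further than one yeast protein on gels judged by eye.
3. Read relative amounts from no-UV input, because immunoprecipitation can enrich a rare form.
4. Most importantly here, lyse some cells directly in hot SDS buffer. Blot them beside ordinary lysate sampled at intervals through your procedure. The no-UV lane can't replace this, since it goes through the same lysis as your crosslinked sample.
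5. If the labeled form grows over time, regard it as a probable handling artifact. Your protein remains a candidate binder. Try protease inhibitors or moving the tag to the other end, then check again.
6. If the label matches no FLAG species, repurify under denaturing conditions to test whether it belongs to a co-purifying protein.
7. If a minor FLAG form labels only after UV and is present on direct lysis, describe it as a candidate RNA-binding subpopulation and work out what it is.

Brightness also depends on how efficiently the RNA gets labeled. A full-length protein can be barely radioactive, perhaps because the kinase has poor access, and still yield sequencing reads. So cut the region at and just above full length even if it looks empty, and process any other convincing band as a separate library.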